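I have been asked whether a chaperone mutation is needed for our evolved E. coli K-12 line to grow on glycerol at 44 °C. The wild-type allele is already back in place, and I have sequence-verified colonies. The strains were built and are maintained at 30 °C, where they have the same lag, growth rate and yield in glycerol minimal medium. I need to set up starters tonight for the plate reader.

Most people would grow the starters on glycerol at 30 °C and then shift the temperature. Could that mislead me? Starters containing the test substrate cause trouble when the revertant uses it poorly, because suppressor mutants then multiply before the assay. But my challenge is heat. At 30 °C the strains grow equally well, so regaining the evolved function earns a cell no advantage, and changing the carbon source would remove no selection. I will start separate colonies on glycerol as usual, then compare both strains at 44 °C.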